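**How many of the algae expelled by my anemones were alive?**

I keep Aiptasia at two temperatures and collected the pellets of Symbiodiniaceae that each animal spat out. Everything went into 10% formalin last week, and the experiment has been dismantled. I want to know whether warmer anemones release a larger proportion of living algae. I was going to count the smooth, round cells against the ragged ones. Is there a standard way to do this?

Use shape to recognize the algae, but let trypan blue decide their status. A smooth cell could have been dead before you collected it, and if warming produces more such cells, your comparison will be skewed.

You probably do not need to repeat the experiment. Symbiodiniaceae that were living when placed in 10% formalin are reported to stay golden-brown on brief staining, while those that died earlier go blue.

Break up the pellets with about five seconds of homogenization, containing the fumes, and strain through 120 then 20 µm nylon. Add 100 µL of 0.4% trypan blue to 150 µL of filtrate. Wait five minutes and make eight brightfield hemocytometer counts. Calculate brown/(brown + blue) per anemone, and compare temperatures using those values.

The method has thin support, so test it on algae freshly isolated from a spare anemone. Heat-kill half, fix both portions, and match your storage time. Each portion and a known mixture should score as expected. If they will not separate, report intactness only. Don't assume this works for the anemone's own cells, or that brown algae could have divided.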